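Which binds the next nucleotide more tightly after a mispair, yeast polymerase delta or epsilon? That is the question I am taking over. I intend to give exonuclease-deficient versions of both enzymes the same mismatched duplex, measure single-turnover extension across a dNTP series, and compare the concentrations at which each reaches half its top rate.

I should label both midpoints Km and measure binding separately. T7 polymerase extending a T:T mismatch has a midpoint over ten times its dideoxy-primer net Kd, despite fast release and a tidy hyperbola, and probably only partly through the primer change. A similar gap here could reverse my ranking.

Given a fluorescent signal, I'll titrate each enzyme on dideoxy DNA under the kinetic conditions, from Km/50 to saturation, correcting for inner filtering. If each enzyme's midpoints agree within roughly twofold, I'll compare approximate affinities. Otherwise I'll rank them by Km and leave affinity out.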